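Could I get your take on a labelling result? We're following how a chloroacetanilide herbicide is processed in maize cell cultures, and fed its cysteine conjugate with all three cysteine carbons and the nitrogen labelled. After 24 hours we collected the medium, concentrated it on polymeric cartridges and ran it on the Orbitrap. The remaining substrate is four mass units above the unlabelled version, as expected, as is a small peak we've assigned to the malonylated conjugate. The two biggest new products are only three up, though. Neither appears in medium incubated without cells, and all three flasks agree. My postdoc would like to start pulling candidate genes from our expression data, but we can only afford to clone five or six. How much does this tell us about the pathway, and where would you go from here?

The likeliest explanation is that both products kept the three cysteine carbons and lost the nitrogen. That points to transamination to the thiopyruvate conjugate, probably followed by reduction to the thiolactate, a known type of chloroacetanilide metabolite in plants. Your two peaks could be the thiolactate and its sulfoxide or another derivative.

Check this in your existing Orbitrap data first. Three carbon-13 atoms add 3.0101 Da, whereas two plus nitrogen-15, as after decarboxylation, add 3.0037. That difference is about 16 to 18 ppm at m/z 350 to 400, so accurate mass should settle it. Comparing unlabelled forms, the keto acid would be 1.0316 Da below the cysteine conjugate and the thiolactate 0.9840 above it, with another 15.9949 for a sulfoxide. Use MS/MS to check that the change is on the cysteine portion.

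Nitrogen loss doesn't identify the enzyme, since an oxidase could give the same keto acid, and one time point can't tell you whether the products form in sequence. I also wouldn't call malonylation minor yet. That conjugate may stay in the vacuole, and cartridge recovery and ionisation differ between compounds.

Before cloning, I'd analyse cells and medium at about 0, 2, 6, 12 and 24 hours, including some medium injected directly. Then incubate the conjugate with desalted cell extract and pyridoxal phosphate, with and without a few millimolar 2-oxoglutarate, pyruvate or glyoxylate. Dependence on a keto acid and inhibition by 1 mM aminooxyacetate would support an aminotransferase. Include boiled extract, and add NADH or NADPH to parallel tubes to test the reduction.

Your postdoc can start the shortlist now. If the assays agree, I'd clone about four aminotransferases, favouring relatives of those acting on aromatic amino acids or methionine, and one or two hydroxyacid dehydrogenases. Rank by abundance as well as induction, because the enzymes may be constitutive. If the list stays long, fractionate the activity and use proteomics to narrow it.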